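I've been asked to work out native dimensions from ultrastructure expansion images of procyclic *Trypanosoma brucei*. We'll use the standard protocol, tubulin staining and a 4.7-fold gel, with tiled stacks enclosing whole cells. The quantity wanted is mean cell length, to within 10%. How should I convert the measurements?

Clipped cell tips would be the obvious worry, but the stacks enclose everything. Dividing by the gel factor gives me more pause, since it lets one material's behaviour stand for another's. That misleads when the two differ appreciably in the measured property. Corset spacing does: it reaches about 300 nm, apparently sixfold, probably because composition affects expansion. For that job I'd search broadly for the period before fixing a window.

But I'm measuring cell length, which is known to expand about 4.5-fold under this protocol. Using 4.7 puts me only about 4% low, comfortably within the tolerance. So I'll use the ordinary conversion: trace each cell from end to end in three dimensions, divide by 4.7, and report the mean, spread and gel factor.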